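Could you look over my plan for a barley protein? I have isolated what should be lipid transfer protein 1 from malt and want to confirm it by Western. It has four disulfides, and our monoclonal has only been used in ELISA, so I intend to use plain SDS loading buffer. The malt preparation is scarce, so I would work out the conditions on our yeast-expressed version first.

Spend some malt protein on choosing the buffer. A monoclonal can detect an unreduced recombinant yet miss its natural counterpart, as 1C4 can with roasted-peanut Ara h 2. Disulfides and ELISA performance cannot settle the choice.

Heat both preparations with and without 75 mM DTT for 10 minutes at 95 °C. Blot 2 µg of each, spacing the treatments apart, and Coomassie-stain a duplicate gel. Keep whichever condition reveals the malt protein at the correct size. The peanut behavior may not carry over, and some antibodies need intact disulfides, so run both.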